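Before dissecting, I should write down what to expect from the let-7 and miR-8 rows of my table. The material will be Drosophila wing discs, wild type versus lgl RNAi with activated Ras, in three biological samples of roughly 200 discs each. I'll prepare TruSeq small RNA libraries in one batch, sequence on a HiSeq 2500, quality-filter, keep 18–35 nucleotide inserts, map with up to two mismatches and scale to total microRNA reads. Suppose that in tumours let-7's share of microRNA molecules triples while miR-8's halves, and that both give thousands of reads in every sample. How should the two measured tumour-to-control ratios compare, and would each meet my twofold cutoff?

The main thing to check is how a kit designed around mammalian RNA will behave with fly tissue. TruSeq relies on microRNAs making up a good part of the short, ligatable RNA, but Drosophila has an abundant 30 nucleotide 2S rRNA that falls inside your 18–35 window. Without blocking, depletion or a tight gel cut, it can take most of your reads. That costs depth, but it stays out of a denominator made only of microRNA reads. To spoil these two rows it would have to push their counts down into the tens or so, whereas thousands of reads imply a counting error of roughly 3% or less. A 2S blocking oligo is worthwhile for rarer microRNAs, but your prediction doesn't depend on it.

Ligation bias is the other candidate, since the adapters can capture one microRNA many times more efficiently than another. However, each sequence is being compared with itself in libraries made together, so its efficiency largely cancels. What remains is a shared scaling factor if the tumour's microRNA pool is, on average, easier or harder to capture. That factor would need to reduce both ratios by a third to bring let-7 down to twofold, which would take a major shift among dominant, strongly biased species. A small shift is more likely, and it matters only for a result already near the cutoff.

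I would write down a tumour-to-control ratio of about 3 for let-7 (log2 about +1.6) and about 0.5 for miR-8 (log2 about −1), so the two ratios differ roughly sixfold. Expect let-7 to pass. The miR-8 decrease should be visible, but a true halving sits exactly on your threshold, so it has roughly even odds of passing, and a value such as 0.55 would agree with your prediction. Both ratios describe shares of the microRNA pool, rather than copies per cell.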